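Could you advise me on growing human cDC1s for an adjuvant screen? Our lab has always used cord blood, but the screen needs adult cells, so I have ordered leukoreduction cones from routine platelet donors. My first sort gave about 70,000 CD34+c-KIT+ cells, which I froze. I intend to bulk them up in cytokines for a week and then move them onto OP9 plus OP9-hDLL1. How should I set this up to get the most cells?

Cone progenitors come from non-mobilized blood, so they may stall in cytokines and grow weakly on OP9 stroma. Skip the bulking week. Put 1,000 per round-bottom well straight onto 2,250 irradiated human bone marrow mesenchymal stromal cells plus 750 irradiated OP9-hDLL1. Culture for 14–21 days with FLT3L, SCF, TPO, GM-CSF, IL-7 and M-CSF. Expect around 100-fold expansion, some ten times the live yield on your planned feeders, with proportionally more cDC1-like cells. Results elsewhere are mixed, so compare both feeder layers on one cone before committing the screen.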